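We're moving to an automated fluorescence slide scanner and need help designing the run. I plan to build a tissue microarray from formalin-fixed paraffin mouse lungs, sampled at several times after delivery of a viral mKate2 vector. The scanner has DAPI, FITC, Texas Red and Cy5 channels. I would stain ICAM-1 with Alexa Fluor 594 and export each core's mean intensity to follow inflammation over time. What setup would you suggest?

Your channel assignment matters more than any scanner setting. mKate2 in mouse airways retains its fluorescence through fixation and wax, and Texas Red optics pick it up alongside Alexa Fluor 594. Mean intensity would include both, so rising or falling reporter levels could pass for a change in inflammation. Subtracting one blank value would not help, since reporter content varies between cores.

Build reporter-negative lungs into the array, matched for treatment, time point and processing. Cut one extra array section and give it the entire staining procedure, with retrieval but without antibodies. This supplies reporter-only and reporter-negative controls on one slide and shows what your scanner's particular filters admit.

Turn off automatic exposure and scan that slide at the settings planned for the experiment. In Cy5, both kinds of core should stay below your detection threshold. Excess light only in reporter cores indicates bleed-through, while excess in both means autofluorescence needs addressing.

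Set up the run with Texas Red dedicated to mKate2, Alexa Fluor 647 as the first dye for ICAM-1, and background limits taken from those control cores.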